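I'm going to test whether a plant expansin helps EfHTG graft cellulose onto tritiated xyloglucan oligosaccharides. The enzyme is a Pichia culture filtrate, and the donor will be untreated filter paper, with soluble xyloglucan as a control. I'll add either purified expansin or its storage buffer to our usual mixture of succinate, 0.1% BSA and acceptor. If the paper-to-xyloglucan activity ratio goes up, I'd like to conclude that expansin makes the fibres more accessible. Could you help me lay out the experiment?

Test the expansin on top of 3% (w/v) BSA. EfHTG is much less active on paper in 0.1% BSA than at percent levels, while its activity on soluble xyloglucan changes little. An ordinary protein can therefore produce the very pattern you hope to see, and a comparison with storage buffer would not separate expansin action from a general protein effect.

1. Use one batch of filtrate and one lot of untreated paper. Pretreatment with 6 M NaOH raises activity roughly tenfold in 0.1% BSA, so the paper must be the same throughout.

2. Prepare 20 µl reactions containing enzyme, 0.1 M sodium succinate (pH 5.5), BSA and a fixed dose of acceptor between 0.4 and 1.0 kBq. Apply each to 20 mg of paper, or include 0.5% xyloglucan.

3. Run both donors at 0.1% and 3% BSA without expansin. This shows how much extra protein alone does for your batch.

4. Run both donors at 3% BSA with expansin and with an equal volume of its storage buffer. This is the comparison that answers your question.

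5. Make every condition in triplicate, with matching blanks containing heat-inactivated EfHTG. Incubate for 24 hours at 20 °C, remove unreacted acceptor, count the product and subtract the blanks.

6. Divide paper activity by xyloglucan activity for each condition, and write the BSA concentration beside each ratio.

There is still room for stimulation in high BSA, where methanol-boiled horsetail extract can double or triple activity on untreated paper. Since 3% is a working level and not a known optimum, follow up a small gain by replacing the expansin with the same mass of extra BSA.

If expansin raises paper activity beyond what BSA provides, report stimulation on top of 3% BSA and go on to test fibre accessibility directly. If it adds nothing, report that it gave no further stimulation under those conditions.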